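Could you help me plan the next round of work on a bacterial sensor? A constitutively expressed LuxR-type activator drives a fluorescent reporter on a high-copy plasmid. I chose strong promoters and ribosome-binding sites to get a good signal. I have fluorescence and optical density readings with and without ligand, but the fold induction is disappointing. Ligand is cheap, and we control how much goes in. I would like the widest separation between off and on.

Your most promising change is to translate the activator about a hundredfold less. Strong parts on a high-copy plasmid can produce such an excess that it activates without ligand and also suppresses induced output. Removing that excess can improve both ends of the response, whereas strengthening the reporter would amplify the leak too.

1. Knock out the activator. If the uninduced signal vanishes, proceed. If it remains, address the reporter promoter or readthrough instead.

2. Put BBa_B0033, nominally 1% of BBa_B0034, ahead of the activator. Also make a weaker design, for example with an inefficient non-canonical start codon. Retain your original for comparison, with identical strong reporter translation in all three.

3. Titrate each from zero ligand to saturation. Fit background-corrected fluorescence per optical density to S = b + (a − b)c^h/(EC50^h + c^h). Here c is ligand concentration, b is baseline, a is the plateau, EC50 is the half-maximal concentration and h is the Hill coefficient. Inspect a and b individually, since a may rise while b falls.

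4. Select the largest S(c)/b at your working dose. Expect EC50 to increase severalfold, or perhaps twentyfold with the weakest translation. Reaching 95% of the response takes c ≥ EC50 × 19^(1/h). Stop weakening once you cannot meet that condition or the ratio levels off. Should you later need trace detection, recover sensitivity separately, as the S107R substitution does in BjaR.

5. Verify that the baseline is distinguishable from that of reporter-free cells, because a denominator near zero exaggerates the ratio. If any screening turns up start-codon mutants, see whether a weak ribosome-binding site reproduces their behavior.

Support comes from BjaR in one E. coli setting, so let your titrations decide. Weakening may cost output if your activator is unstable or you move to a weak promoter or low copy number. Do not apply this plan to repressors.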